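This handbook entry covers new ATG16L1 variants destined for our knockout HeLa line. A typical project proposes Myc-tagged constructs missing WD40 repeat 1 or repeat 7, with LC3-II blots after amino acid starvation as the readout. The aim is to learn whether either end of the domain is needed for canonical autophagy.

1. Include stable full-length and whole-domain-deleted lines, plus parental and knockout cells. Single-repeat deletion essentially abolishes canonical lipidation here, whereas whole-domain deletion permits it.
2. Check that pattern in our lines, because results differ between labs.
3. Blot LC3-II and p62 after 0, 1, 3, 6, 9 and 12 hours in EBSS, since whole-domain deletion delays induction by hours.
4. Measure basal long-lived protein degradation, which that deletion also lowers.
5. Expect the domainless line to lipidate. When it does, record failing repeat mutants as disruptive without calling those repeats required.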